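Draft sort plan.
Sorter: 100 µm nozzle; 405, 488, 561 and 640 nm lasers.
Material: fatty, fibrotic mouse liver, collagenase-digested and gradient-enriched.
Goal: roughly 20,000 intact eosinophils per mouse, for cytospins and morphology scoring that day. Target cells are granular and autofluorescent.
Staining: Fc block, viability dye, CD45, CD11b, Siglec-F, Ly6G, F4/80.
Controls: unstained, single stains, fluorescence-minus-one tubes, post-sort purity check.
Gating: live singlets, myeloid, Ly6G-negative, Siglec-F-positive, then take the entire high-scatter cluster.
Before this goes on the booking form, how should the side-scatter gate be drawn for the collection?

By the time events reach the side-scatter plot, they are already live, single, myeloid, Ly6G-negative and Siglec-F-positive. Scatter therefore has little identifying left to do. What matters is whether anything besides being an eosinophil could carry a cell into the high cluster, or keep a wanted cell out.

Lipid-laden macrophages are the obvious candidates in fatty liver, since they scatter strongly and their autofluorescence can imitate staining. Would they pass as Siglec-F-positive? The fluorescence-minus-one tube shows how bright these cells and the eosinophils are without that antibody, so the boundary already allows for it. F4/80 helps with interpretation, although eosinophils express it too and should not be required to be negative. Any macrophages that slip through will be recognizable on the cytospin. Neutrophils are also granular, but Ly6G removes them upstream, and free lipid and debris largely fall out with the gradient and CD45 gate.

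Do the collected eosinophils differ from those left behind in a way that morphology scoring would feel? They could, because side scatter reflects granule content. A tight gate around the densest part of the cluster would select for uniform granularity and narrow the very variation being scored. It might also cut differently in mice with different degrees of disease. Taking the entire cluster avoids most of that. Extensively degranulated cells may still fall below it, which would matter for estimating degranulation across the whole liver, but the stated goal is intact eosinophils.

Is there anything to gain by trimming the top? The singlet gate already deals with most aggregates, and the highest-scatter cells may be the best-granulated ones, so trimming would cost good cells from a limited yield. The 100 µm nozzle suits gentle collection, and the planned purity check will show what was recovered.

The plan can go on the form as drafted. Draw a generous gate on side scatter against forward scatter within the Siglec-F-positive population, from the valley below the high-scatter cluster through its full upper extent, and follow that same rule for every mouse.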